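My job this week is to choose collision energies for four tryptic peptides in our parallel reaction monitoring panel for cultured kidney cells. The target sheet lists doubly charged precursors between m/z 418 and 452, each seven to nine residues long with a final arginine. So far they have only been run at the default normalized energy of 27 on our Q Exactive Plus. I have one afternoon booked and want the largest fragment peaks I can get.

I should begin at a direct collision energy of 10, the lowest available, and go up in twos until the signal is plainly weaker. The best value will probably be 10 or 12. Converting the default gives roughly 21, and searching there would waste my afternoon, probably by overfragmenting these fragile peptides. I won't insist on a bell-shaped curve. If the first point wins, I will write "maximum at instrument limit; true optimum may be lower." My expectation has only modest support, so I will plot all four peptides individually.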